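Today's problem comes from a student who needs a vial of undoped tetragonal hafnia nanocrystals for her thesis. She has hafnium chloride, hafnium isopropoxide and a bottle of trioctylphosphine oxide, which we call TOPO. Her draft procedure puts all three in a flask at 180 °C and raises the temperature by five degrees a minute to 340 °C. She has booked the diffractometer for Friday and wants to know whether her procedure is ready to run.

Her procedure will give monoclinic rods, probably because crystals nucleate during the climb, when growth favors one axis. She should heat the solvent first. Have her premix 2 mmol of each solid in a glovebox and bring 10 g of degassed TOPO, alone, to 340 °C under argon. Then, behind a shield in the hood, she tips in all the powder against an argon counterflow, stirring hard. That gives rounded tetragonal dots. Could she go hotter? Yes, adding at 390 °C keeps the tetragonal phase and makes the dots slightly smaller.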